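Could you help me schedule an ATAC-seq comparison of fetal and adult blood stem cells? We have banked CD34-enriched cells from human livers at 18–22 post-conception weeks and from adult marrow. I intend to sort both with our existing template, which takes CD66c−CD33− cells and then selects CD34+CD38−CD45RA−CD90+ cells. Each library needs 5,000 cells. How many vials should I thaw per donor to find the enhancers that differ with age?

Take CD66c and CD33 out of the exclusion gate before you budget any vials. Both are expressed across much of the CD34+ compartment in mid-gestation liver. Your template could leave too few fetal cells, and thawing extra would only give you more of a selected subset. Chromatin differences caused by that selection could then pass for effects of age.

Spend one aliquot per donor on a pilot, including the marrow. Record the two antigens separately, with Fc blocking and tissue-matched fluorescence-minus-one controls. Draw the CD34+CD38−CD45RA−CD90+ gate first, add CD49f for confirmation, and count what each exclusion would remove. Restore an exclusion only if it costs almost nothing in both tissues.

Next, measure the final gate's frequency among CD34+ cells directly, since multiplying separate negative fractions ignores correlation. The required input is 5,000/(gate frequency × viability × CD34 purity × sort recovery). Divide by cells per vial and round up.

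Describe the libraries as coming from phenotypic stem cells, because staining cannot show whether the CD66c-positive ones engraft.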